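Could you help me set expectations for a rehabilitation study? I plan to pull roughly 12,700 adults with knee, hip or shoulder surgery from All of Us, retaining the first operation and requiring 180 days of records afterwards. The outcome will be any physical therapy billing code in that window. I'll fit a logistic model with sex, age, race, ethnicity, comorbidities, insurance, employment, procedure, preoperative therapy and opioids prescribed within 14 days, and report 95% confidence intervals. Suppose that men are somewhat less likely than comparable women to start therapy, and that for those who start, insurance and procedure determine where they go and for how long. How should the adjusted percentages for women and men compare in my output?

I'll follow a course of therapy into the dataset. A patient starts, chooses a clinic and generates a billing code, but that code generally reaches All of Us only if the provider's records feed a contributing health system. Independent clinics and home health visits will often drop out, and requiring 180 days of records won't recover them. My outcome is therefore starting therapy and having it captured.

Could that loss fall more heavily on women and distort the comparison? It would need sex to influence where people go, or how many chances they have to leave a code. Here insurance and procedure determine both destination and duration, and both are in the model. Comparable women and men should therefore lose about the same fraction, leaving little room for a spurious or reversed difference.

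Shared loss does shrink the gap. As a rough illustration, true uptake of 70% and 65% with 40% capture would appear as 28% and 26%.

I'd expect your adjusted percentage to be modestly higher for women than for men, with an odds ratio for men somewhat below 1, although a small gap could have an interval that includes no difference. Both percentages will probably understate real uptake, so label them as recorded therapy.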